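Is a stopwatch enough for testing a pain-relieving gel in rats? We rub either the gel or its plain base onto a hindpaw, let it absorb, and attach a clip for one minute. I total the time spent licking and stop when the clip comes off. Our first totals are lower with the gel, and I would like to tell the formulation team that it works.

Use video, because you also need shaking time. An animal that hurts more may shake instead of licking, so a sensitizing gel could produce your result too. Time both behaviors during the pinch, then score licking for about five minutes afterward, long enough for controls to settle. More shaking and prolonged licking afterward point to a worse response. Claim relief only if responding declines, nothing replaces it, and the rats move normally. This caution rests on limited mouse evidence, so plot the two behaviors against each other for your rats.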